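An inducible polymerase can be used to measure how tightly yeast chromatin is silenced. Silenced DNA resists it strongly for the first hours, but leaks under prolonged exposure, possibly through repeated fleeting openings. Cultures induced continuously therefore seem poorly protected.

Cycloheximide is used to ask whether a gene's induction needs new protein. Some transcripts are suppressed initially and then recover, probably through stress signalling and missing repressors, so that late samples wrongly answer no. Both assays lose their contrast when the intervention runs too long.

Consider a worked case.

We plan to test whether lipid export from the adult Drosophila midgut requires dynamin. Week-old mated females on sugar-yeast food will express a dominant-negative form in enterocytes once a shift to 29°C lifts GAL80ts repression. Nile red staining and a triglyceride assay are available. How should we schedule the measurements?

This is another continuing intervention whose first effect may be overtaken by later ones. The dynamin block stands where the polymerase or inhibitor stood, and surplus fat is the contrast at risk. If it fades, we could wrongly dismiss a role in export.

In second-instar larvae it does fade. Droplets build over 3–6 hours and are strongly reduced by 24, perhaps because uptake also becomes impaired, so about 6 hours is the time to harvest. For adults, this is only a suspicion.

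Stain guts at 0, 3, 6, 9, 12 and 24 hours, beside identically shifted driver-only flies. Transient retention should appear as a rise and fall. Assay triglyceride at the earliest time when loading resembles that of lipophorin knockdown, taking 6 hours as the provisional choice.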